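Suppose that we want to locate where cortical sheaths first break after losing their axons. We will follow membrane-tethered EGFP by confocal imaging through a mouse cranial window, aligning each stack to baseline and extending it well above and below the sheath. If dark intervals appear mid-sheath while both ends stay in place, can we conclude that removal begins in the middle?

Drift out of focus is not the difficulty, because the stacks enclose the whole sheath. The weakness is that disappearance is inferred from a label in something degenerating. Degeneration can reduce a label while its bearer remains. In fly tissue, cells well advanced in death look negative for a stress reporter, probably because dying depletes it.

The middle of a sheath could likewise be merely faint, and we would be mapping breaks that do not exist.

The conclusion is therefore unsafe. Axon loss can leave bright pieces joined by thin membrane that confocal may miss but two-photon detects, so deducting the intervals probably overstates myelin loss. Acquire the series by two-photon excitation at 920 nm, with detection adjusted on sheaths already without axons. Examine each interval slice by slice at raised contrast and, as a working convention, accept a break only where signal is absent for more than about 1.5 µm.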